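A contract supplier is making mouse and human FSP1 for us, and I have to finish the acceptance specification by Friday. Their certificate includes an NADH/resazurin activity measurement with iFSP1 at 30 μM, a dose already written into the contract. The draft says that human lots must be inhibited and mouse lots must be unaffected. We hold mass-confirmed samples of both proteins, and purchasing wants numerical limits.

The word "unaffected" has to go, or we will be returning perfectly good mouse enzyme. It describes what iFSP1 does in rodent cells. On purified protein in this assay, I should expect half-inhibition at about 13 μM for mouse and 0.33 μM for human. Using 1/(1 + [I]/IC50) for planning, the contracted dose leaves around 30% and 1%, respectively.

Since 30 μM must stay, I will provisionally allow 15–50% remaining for mouse and at most 10% for human. These limits are unvalidated and say little about species, so I will also request a well near 2 μM, the geometric mean of the IC50 values. There the prediction is about 86% for mouse and 14% for human.

Before the numbers become binding, the supplier should titrate our confirmed samples across about 0.01–100 μM, if soluble, using the certificate's exact substrate concentrations. Those curves will fix the low dose, and independent runs with both references will fix the limits. I will check that the ranges do not overlap and specify intact mass for any doubtful lot.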